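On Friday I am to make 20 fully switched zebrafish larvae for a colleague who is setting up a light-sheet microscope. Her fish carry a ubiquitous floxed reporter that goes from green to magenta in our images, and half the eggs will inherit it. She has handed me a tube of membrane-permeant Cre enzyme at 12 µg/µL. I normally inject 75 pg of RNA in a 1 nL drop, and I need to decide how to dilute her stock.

I need about 1 ng of this TAT-Cre per zygote, so I will dilute it twelvefold to 1 µg/µL and inject 1 nL into the cell. My usual 75 pg would show nothing, probably because protein, unlike translated RNA, provides no continuing supply. Even 0.5 ng leaves mostly mosaics, while obvious toxicity is expected nearer 10 ng, so I will err towards 2 ng. About two thirds of carriers should be healthy and fully switched, making 80 eggs enough. Evidence across lots is thin, so I will check for leftover green on day four and double the dose if healthy mosaics predominate.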